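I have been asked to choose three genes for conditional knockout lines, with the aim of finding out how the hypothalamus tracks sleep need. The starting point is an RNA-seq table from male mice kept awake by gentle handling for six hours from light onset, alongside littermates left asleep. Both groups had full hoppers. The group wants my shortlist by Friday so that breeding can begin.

Before ranking anything, I need to know whether these are hunger genes. Mice kept awake like this can lose about 5% of their weight with chow available, and their intake may stay flat or more than double. Labs get mixed results, so I must check ours.

I'll request a pilot measuring spillage-corrected intake and weight, comparing each mouse's final weight with its own mean at that hour on two baseline days.

If they eat extra, we should match intake or remove food from both groups. I'll still read the weights, since extra food may not cover the cost of waking.

If weight drops, pair-feeding won't suffice, because equal meals can leave unequal deficits. We'll need deprived, fed undisturbed and fasted undisturbed groups, collected at the same circadian time without refeeding. I'll tune the fast to match the loss and confirm that those mice sleep.

Genes that distinguish deprived mice from both controls go first, especially if they still respond when supplemental food prevents weight loss. Those controls still need validation, and Friday's shortlist will be provisional.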